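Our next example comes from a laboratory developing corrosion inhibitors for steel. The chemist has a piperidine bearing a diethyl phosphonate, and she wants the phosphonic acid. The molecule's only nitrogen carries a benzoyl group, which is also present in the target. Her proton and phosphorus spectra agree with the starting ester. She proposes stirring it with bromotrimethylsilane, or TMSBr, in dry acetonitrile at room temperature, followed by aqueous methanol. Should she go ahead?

Yes, she should. You may remember that this reagent can cause trouble when it removes a Boc group along with the ethyl esters. Each diester gives two equivalents of ethyl bromide, and the newly exposed amine can pick up an ethyl group, even with no heat or base. That is when we put mercaptopropyl silica and triethylamine into the flask together.

But look at her nitrogen. It is a tertiary amide, and it survives these conditions. Its lone pair is shared with the carbonyl, so no nucleophilic amine ever appears. The additives would just give her salts to remove and a solid that might hold on to her product.

She can therefore add excess TMSBr to the cold solution under nitrogen, let it reach room temperature and follow quenched samples by LC-MS. If she sees something 28 mass units above the target, she should read it as the monoethyl ester and allow more time or reagent. When cleavage is complete, she evaporates, stirs the residue in aqueous methanol for an hour and confirms the acid by NMR.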